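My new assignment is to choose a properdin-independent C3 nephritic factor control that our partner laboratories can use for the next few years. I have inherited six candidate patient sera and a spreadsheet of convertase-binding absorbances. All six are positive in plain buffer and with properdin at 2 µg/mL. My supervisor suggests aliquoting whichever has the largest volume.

Every later comparison will inherit the label on these tubes, and the spreadsheet cannot justify one. A properdin-inhibited antibody may keep roughly half its binding at such a low dose, enough to read positive, yet fail to stabilize anything in whole serum. Independent antibodies lose some signal as well. I have to choose on function before volume.

First, I'll combine each candidate with an equal amount of normal serum to supply C3, assemble convertases on rabbit erythrocytes while blocking C5, and develop lysis separately. Each gets two time courses, one untreated and one with properdin blocked by Salp20 at 6.25 µg/mL of undiluted serum.

Second, I'll take readings after control lysis has subsided to background. That should be around 30 and 40 minutes untreated, and 50 and 60 with Salp20. My score is mean candidate lysis divided by mean lysis of identically treated pooled serum in that run. Each arm needs its own cutoff, the healthy donor mean plus three standard deviations. I'll look for donor outliers, since a healthy carrier could inflate it.

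Third, I'll shortlist only sera positive in both arms. Those active only untreated are dependent, and those active only with Salp20 are inhibited.

Fourth, I'll test purified immunoglobulin in normal and properdin-depleted serum. I want substantial activity in each, because a faint effect in normal serum also fits an inhibited antibody.

Finally, I'll titrate properdin during ELISA assembly at 0, 0.5, 1, 2 and 4 µg/mL, and higher to bracket half-maximal inhibition. After subtracting each serum's C3b-only signal and normalizing to zero properdin, I'll fit three-parameter logistic curves and compare IC50 values and confidence intervals across the functionally typed samples. Independent ones should sit higher, though the evidence is thin and our partners must calibrate locally.

Among the candidates that pass, volume can decide.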